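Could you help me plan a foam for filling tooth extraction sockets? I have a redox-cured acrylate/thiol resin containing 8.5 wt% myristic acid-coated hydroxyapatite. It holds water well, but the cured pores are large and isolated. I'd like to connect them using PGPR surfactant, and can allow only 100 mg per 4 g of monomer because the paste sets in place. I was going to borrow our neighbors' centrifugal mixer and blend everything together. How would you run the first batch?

I would hold the PGPR back until two thirds of the water is in. Blended with the particles from the beginning, it can cost you a stable emulsion. Stirred into the finished paste, so little may get through the particle shells that your pores stay isolated.

Mix your 100 mg with 100 mg of thiol reserved from the 4 g. Disperse the particles and initiator in the remaining resin. The borrowed mixer is fine for that, but it may not emulsify this system, so do the rest by hand.

Measure enough 1% w/v calcium chloride solution to make about 68% of the final volume. Work in one third, then another, shaking in 25-second bursts. Now add the PGPR mixture, follow with the last third, shake until uniform, and cure.

Look for windows in a fractured piece by electron microscopy, expecting modest interconnection, and test cells on unwashed foam. This hasn't worked consistently across labs, so also run batches with the same 100 mg added first and last.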